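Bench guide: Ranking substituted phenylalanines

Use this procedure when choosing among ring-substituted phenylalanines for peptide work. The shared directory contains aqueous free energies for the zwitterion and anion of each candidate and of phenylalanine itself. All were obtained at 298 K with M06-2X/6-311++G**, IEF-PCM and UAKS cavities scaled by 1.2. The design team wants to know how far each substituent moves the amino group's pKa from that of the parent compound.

1. Confirm that the request is for shifts. Unfitted absolute values referenced to computed water and hydronium tend to be high with IEF-PCM and UAKS, which is when D-PCM with escaped-charge compensation is worthwhile. Here the same group is compared across close relatives, so the shared offset subtracts out. Keep the IEF-PCM results.

2. Check that each state uses its lowest solution conformer and identical settings, including thermal corrections. Cancellation depends on consistent treatment.

3. For each compound, subtract the zwitterion's free energy from the anion's. Subtract the parent's difference from the candidate's to obtain ΔΔG in kcal/mol. Water and hydronium drop out, so they need no calculation.

4. Report ΔpKa = ΔΔG/1.364. No water concentration term is needed, because it also cancels. A negative shift means that the candidate gives up its proton more readily than phenylalanine.

5. Treat very small differences as ties, because errors specific to each compound remain. Where a substituted analogue has a measured shift, compare it with the calculated one to judge how finely the ranking can be read.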